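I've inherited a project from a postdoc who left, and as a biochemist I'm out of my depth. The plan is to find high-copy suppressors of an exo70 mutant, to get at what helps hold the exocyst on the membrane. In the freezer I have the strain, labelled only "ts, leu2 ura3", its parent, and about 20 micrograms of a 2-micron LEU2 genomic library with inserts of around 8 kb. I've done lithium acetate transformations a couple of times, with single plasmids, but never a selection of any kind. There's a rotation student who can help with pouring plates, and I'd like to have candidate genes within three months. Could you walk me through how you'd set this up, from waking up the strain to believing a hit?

Transform the library into the mutant, select at the lowest temperature that reliably stops its growth, and believe only plasmids that work again in fresh cells. Three months is realistic.

1. In week one, streak both strains on YPD at 25°C and freeze fresh stocks. Obtain empty 2-micron LEU2 vector and an EXO70 plasmid, and sequence the mutant allele.
2. In weeks two and three, transform in both controls. Plate on medium lacking leucine at 25, 32, 34, 35 and 37°C, at screening density. Choose a temperature where EXO70 rescues and vector gives almost nothing, and check it with a thermometer on the shelf. Excess heat loses weak suppressors. Hotter isn't always tighter either, as a membrane-binding mutant can fail at 35°C yet grow at 37°C, possibly because heat changes membrane lipids. That may not apply to exo70, so go by your plates.
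3. Pilot with 0.5 micrograms of library and about 100 million log-phase cells, using lithium acetate, PEG and freshly boiled carrier DNA. Limit the 42°C shock to about ten minutes. If yields would exhaust your DNA, amplify it in E. coli on plates, pooling at least 100,000 colonies.
4. In weeks four and five, collect 30,000 to 50,000 transformants, roughly twentyfold coverage or better, on 20 to 30 plates. Count a dilution at 25°C and include vector controls. Allow overnight recovery at 25°C, shift, and pick over days three to six, including smaller colonies.
5. Restreak at the selection temperature. Use PCR with one vector primer or insert sequencing to spot EXO70 clones, which are useful evidence that the screen worked.
6. By week eight, extract plasmids with glass beads, recover them in E. coli, and retransform fresh mutant. Test two or three bacterial clones per hit, since yeast can carry several plasmids. Compare tenfold dilution spots with vector.
7. Sequence both insert ends and map them in the Saccharomyces Genome Database. Each holds about four genes, so compare overlaps and subclone to find the responsible one.

If only EXO70 comes back, repeat a degree cooler. If background swamps you, restart from a single colony. Secretion genes such as SEC4, SEC9 or SSO2 may help indirectly, so test exocyst localization or membrane fractionation before calling any hit an anchor.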